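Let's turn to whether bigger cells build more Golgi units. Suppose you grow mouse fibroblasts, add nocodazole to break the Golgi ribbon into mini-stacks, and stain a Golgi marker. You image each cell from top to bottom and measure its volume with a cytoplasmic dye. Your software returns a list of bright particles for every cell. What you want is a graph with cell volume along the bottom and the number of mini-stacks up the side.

It is tempting to plot the particle count. However, a particle can hold two stacks that stay together after the ribbon disperses. In endothelial cells, about half seem to. Think through what that means: the average particle holds one and a half stacks, so your count comes out a third low, and any amount per stack comes out half again too high.

Instead, count by length. Deconvolve, keep touching pairs whole, and measure each particle from end to end. Divide by the length of one stack, round to the nearest whole number, and never go below one. Add those numbers within each cell, and plot that sum. It is also your denominator if you later want protein per stack.

How long is one stack? About 0.6 μm in endothelial cells, but measure it in your fibroblasts, preferably by electron microscopy. Labs have had mixed results on pairing, so use those micrographs to check that long particles really are pairs. Then report what fraction were paired, and see whether your graph survives changes in unit length and threshold.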